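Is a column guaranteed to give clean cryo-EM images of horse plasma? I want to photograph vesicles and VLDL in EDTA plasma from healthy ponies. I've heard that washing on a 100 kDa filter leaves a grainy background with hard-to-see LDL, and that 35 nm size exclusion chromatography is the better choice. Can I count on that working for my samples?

It isn't guaranteed in ponies, but use it. In human plasma, the filter wash leaves heavy granularity, discernible VLDL and indistinct LDL, judging from limited imaging, and the column clears that background. Assume nothing about LDL visibility in horses, and don't bin a filtered grid just for graininess and indistinct LDL.

The column is intended to remove LDL, so count only vesicles and VLDL. Put 0.5 mL through a 35 nm qEVoriginal Gen 2 in DPBS, skip 2.9 mL, take four 0.4 mL fractions and make your grids from the second.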